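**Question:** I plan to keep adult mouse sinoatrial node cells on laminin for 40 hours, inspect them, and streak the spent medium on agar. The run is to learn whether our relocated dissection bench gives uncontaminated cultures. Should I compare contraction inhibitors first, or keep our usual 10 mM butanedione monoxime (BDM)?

**Best answer:** Inspecting an ageing culture can mislead when its best survivors are taken to represent everything plated. Similarly, a sample of fly larvae that happens to favour females can make slow-growing wing tissue seem rescued.

In BDM, node cells can shorten and round up by 40 hours, as in unsupplemented medium, while a few look fresh. By contrast, 20 µM (S)-nitro-blebbistatin preserves length and spindle fraction. Laboratories disagree, so check whole fields if you ever study shape.

That error requires a claim about the heart cells, however, and yours concerns microbes. Contaminants will grow on agar whether the cells are long or round. Keep your BDM and streak the medium as planned.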